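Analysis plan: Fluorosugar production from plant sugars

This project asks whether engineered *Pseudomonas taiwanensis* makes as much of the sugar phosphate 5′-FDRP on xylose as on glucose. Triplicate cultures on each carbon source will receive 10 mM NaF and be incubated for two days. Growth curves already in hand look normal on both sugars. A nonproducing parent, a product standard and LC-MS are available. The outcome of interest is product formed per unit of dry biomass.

1. We will quantify product in the culture supernatant at every harvest. In the related *P. putida*, fluoride feeding leaves 5′-FDRP mainly in the medium and scarcely in the cells. Charge restricts passage only through intact membranes, and ordinary growth can conceal a damaged subpopulation. A comparison of pellets could therefore mistake a difference in retention for a difference in synthesis. Because that evidence covers one host, we will determine the distribution in ours.

2. We will sample before fluoride addition and about 2, 24 and 48 hours afterward. Medium, wash and pellet will be stored separately, with their volumes and the cell dry weight recorded.

3. Standards will be prepared in the parent's spent medium and will cover submicromolar concentrations. Parallel samples will be spiked before processing, since uncorrected pellet losses would inflate the apparent share outside.

4. Each amount will equal concentration multiplied by volume and divided by recovery, expressed per milliliter of culture. The primary outcome will be the sum for medium (M), wash (W) and pellet (P), divided by the dry weight in that milliliter. Xylose and glucose will be compared on this total.

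5. The extracellular share will be M/(M + W + P). Where P falls below the quantification limit, we will insert that limit and label the share a lower bound.

6. At 24 hours, producer and parent cultures given NaF, equimolar NaCl or no extra salt will be stained with propidium iodide. Fluorescence will be normalized to cell density. An increase specific to NaF in both strains will point to fluoride rather than salt stress or the pathway.

7. We will also calculate the extracellular share of a cytoplasmic marker enzyme. Similar shares will suggest lysis. A much higher product share will be reported as compatible with export, small-molecule leakage or intracellular breakdown, without choosing among them.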